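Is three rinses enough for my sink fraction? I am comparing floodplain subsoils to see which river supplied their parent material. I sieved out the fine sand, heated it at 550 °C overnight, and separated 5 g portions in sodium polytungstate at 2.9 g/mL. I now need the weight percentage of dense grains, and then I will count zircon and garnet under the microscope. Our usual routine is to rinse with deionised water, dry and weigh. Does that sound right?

A weight taken in haste, with polytungstate still on the grains, would overstate your dense mineral percentage, and the crust would obscure the grains under the microscope. Keep to your routine.

Rinsing does cause trouble when a soil's heavy fraction is destined for a carbon or nitrogen budget. As the salt is diluted, the sodium-saturated material releases organic matter into the discarded water, so those pellets are better dried and weighed with their salt. Your sand spent a night at 550 °C, however, which burned off its organic matter. You are also measuring mineral grains that water will not dissolve.

Rinse on a fine filter with warm deionised water so that no grains escape. Three rinses may be enough, but continue until the conductivity of the filtrate is close to that of the fresh water. Dry to constant mass and calculate 100 × clean sink mass / starting dry sand mass. Clean and weigh the floating grains too, and check that the two portions add up to about 5 g.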